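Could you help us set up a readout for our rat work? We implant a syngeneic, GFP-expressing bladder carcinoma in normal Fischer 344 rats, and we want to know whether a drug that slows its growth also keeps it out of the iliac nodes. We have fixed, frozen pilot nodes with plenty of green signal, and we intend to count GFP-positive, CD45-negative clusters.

First establish which cells are green. In immunocompetent hosts, follicular dendritic cells can retain tumour-derived reporter without any metastasis, and their CD45-negative networks would pass your rule. Stain with rat-reactive antibodies against CD21/35 to find these networks and IgD to outline follicles. Discard GFP that follows the networks, and count only intact, nucleated, GFP-filled cells lacking these markers and CD45. Because your drug slows growth, collect nodes at equal primary tumour sizes. The evidence comes from tdTomato in one mouse model, so check your pilot nodes for overlap between GFP and CD21/35.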